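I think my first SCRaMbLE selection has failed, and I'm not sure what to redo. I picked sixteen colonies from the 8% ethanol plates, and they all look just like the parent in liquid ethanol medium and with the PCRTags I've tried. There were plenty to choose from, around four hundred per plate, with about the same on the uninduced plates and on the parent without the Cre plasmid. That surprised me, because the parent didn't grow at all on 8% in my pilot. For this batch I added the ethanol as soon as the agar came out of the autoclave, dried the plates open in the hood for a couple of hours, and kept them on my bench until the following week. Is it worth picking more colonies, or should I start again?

Start again with fresh plates. Yours almost certainly lost much of their ethanol to the hot agar, open drying and bench storage. The parent grew just as well, so these colonies are essentially unselected.

Cool the agar to about 50°C before adding ethanol, pour with lids promptly replaced, and use within a day. Seal the plates during incubation. First spot the parent on 6, 8 and 10%, and choose the lowest concentration that stops it at your intended plating density. If plates remain inconsistent, select in tightly capped liquid cultures.

Replate your induced culture if you saved it, or induce again. Also plate induced and uninduced dilutions on YPD. Induction should reduce survival, and if it doesn't, check the estradiol and Cre plasmid.

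Even with blank controls, many winners may be unrearranged, because induction favours cells that escape recombination. Select for a Cre reporter too if you have one, and check by PCR across loxPsym sites, since PCRTags miss inversions.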